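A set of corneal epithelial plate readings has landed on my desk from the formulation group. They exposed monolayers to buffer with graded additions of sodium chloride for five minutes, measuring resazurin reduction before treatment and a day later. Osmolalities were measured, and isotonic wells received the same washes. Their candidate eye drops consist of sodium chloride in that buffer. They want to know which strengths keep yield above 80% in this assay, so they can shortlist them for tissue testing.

Cell loss at a given osmolality can depend on which solute supplies it. Attached endothelial cells, for instance, may suffer more in sucrose than in nominally matched NaCl. That finding is inconsistent between labs and needs checking in the cells at hand. If I wanted a general shrinkage limit for cryoprotectant design, I would therefore run both solutes and stay within what both allowed.

Here, though, the drops are sodium chloride in the tested buffer. Salt is not standing in for anything, and any ionic injury belongs in the answer along with injury from water loss. Adding sucrose would tell me about a product nobody is making.

So I will do the ordinary dose-response analysis. For every well I will calculate the after-to-before ratio and express it relative to the washed isotonic wells. Then I will fit a falling sigmoid, estimate where it crosses 80%, and shortlist the strengths below the lower confidence bound of that crossing. I will report the result as five-minute tolerance to this formulation in cultured cells.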